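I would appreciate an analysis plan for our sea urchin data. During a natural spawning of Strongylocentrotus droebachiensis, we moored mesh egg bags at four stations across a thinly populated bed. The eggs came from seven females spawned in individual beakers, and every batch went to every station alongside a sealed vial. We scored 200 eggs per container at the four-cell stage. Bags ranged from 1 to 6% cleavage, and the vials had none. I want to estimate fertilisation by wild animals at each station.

You can estimate it directly from the counts. The thing to ask with rates this low is whether an egg donor could also have supplied the sperm. That happens in self-compatible hermaphrodites, including some corals, where a few percent cleavage can be wholly selfing despite blank controls, and offspring must be genotyped. Your eggs came from females of a species with separate sexes, so that route is closed and the ordinary comparison holds.

1. Divide cleaved eggs by eggs scored for every bag and vial. Use the same criteria throughout, and do not count irregularly fragmenting eggs as embryos.

2. Subtract each vial's proportion from that of its matching bag. The vials check for stray sperm on glassware and for activation caused by handling. Yours are all zero, so the bag values stay as they are.

3. Fit a binomial mixed model to the bag counts, with station as a fixed effect and female as a random effect. Eggs from one female share her egg quality, so treating them all as independent would overstate your precision.

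4. Check for overdispersion, since sperm arrives in patches and eggs in one bag share the same water. Add a bag-level random effect if the scatter calls for it.

5. Report each station's estimate with a 95% interval, and plot the seven individual values beside it. With only two to twelve embryos counted per bag, small differences between stations will be hard to resolve.

6. State the exposure time, egg age, mesh size and current conditions. Bags hold eggs in place and can restrict flow, so the rates may differ from those of freely drifting eggs.

You can then describe the results as fertilisation of bagged eggs by wild males. There is no need to rear or genotype larvae to support that statement.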